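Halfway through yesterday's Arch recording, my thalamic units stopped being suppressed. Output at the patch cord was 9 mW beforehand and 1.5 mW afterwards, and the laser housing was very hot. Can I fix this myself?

Probably, if the cause is poor cooling. My best bet is that the laser overheated, since green and yellow DPSS lasers lose power when hot, and falling to 1.5 mW could easily explain the lost suppression.

Let it cool completely while unplugged, clear dust from the vents, and mount the head on a metal heat sink in open air, away from its power supply. Check that the fans spin when you restart. Wearing goggles rated for your laser, warm it up for 15 minutes, then log output for a full session using yesterday's settings.

If power returns to 9 mW and holds, you can record again. If it stays low or sags, measure directly at the laser, before the coupler. Normal output there points to a drifted coupler or a bad cord, so clean the connectors, try a spare cord, and then realign at low power. Low output at the laser despite good cooling suggests a failing temperature controller, driver or pump diode. Send it for repair and borrow a 532 or 561 nm source, because opening the head can expose you to dangerous invisible infrared.

Exclude yesterday's trials from when suppression began fading, as the delivered power is unknown. In future, a coverslip pickoff and photodiode wired to a spare acquisition channel will reveal laser drift on every trial.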